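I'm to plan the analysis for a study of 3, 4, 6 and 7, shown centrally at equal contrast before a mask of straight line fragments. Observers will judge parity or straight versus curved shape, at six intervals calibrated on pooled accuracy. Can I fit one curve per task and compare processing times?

That would attribute the whole score to one process, when anything else that earns points will inflate it. In spike-train analysis, unconnected neurons can rank as strongly linked because the score also rewards one predicting the other's silence.

My mask might swallow 4 and 7 preferentially. Seeing nothing would then favour "straight" without helping parity, and shape would probably look spuriously fast.

So shared stimuli won't make my curves comparable. I need a present/absent pilot first, half blanks, giving d′ per digit and observer. I'll adjust individual contrasts until detection is similar at intermediate intervals, then retest. I'll keep a detection block in the main study, and use AICc to compare task-specific curves against item-specific visibility curves with guessing. If the item model wins, the gap needn't reflect processing.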